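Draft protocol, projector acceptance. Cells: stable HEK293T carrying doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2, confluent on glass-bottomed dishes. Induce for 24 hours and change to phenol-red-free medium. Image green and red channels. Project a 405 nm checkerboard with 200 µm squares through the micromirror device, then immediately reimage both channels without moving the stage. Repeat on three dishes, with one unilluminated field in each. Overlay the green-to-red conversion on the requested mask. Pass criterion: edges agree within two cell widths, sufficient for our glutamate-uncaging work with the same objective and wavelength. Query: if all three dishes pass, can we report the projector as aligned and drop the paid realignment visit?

What connects projector alignment to this overlay? Light lands on the cells, PhoCl converts where it lands, and the camera records that position. I need to know whether any step could produce a false pass.

Could the biology blur the pattern? Cre recombination takes hours and could be leaky, but it is not the readout. Photoconversion happens directly in the illuminated protein. That protein can diffuse within a cell, but it is far too large for gap junctions. The blur should be about one cell width, which is inside the tolerance.

Does the red signal last? Not for long. Cleaved PhoCl dissociates and loses fluorescence over minutes. But the imaging is immediate, and the loss of green marks the same squares. Fading or weak expression would give an unreadable test, not correctly placed edges. Could the imaging light cause conversion? It would not draw a checkerboard, and the unilluminated fields would reveal it.

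Does the result carry over to uncaging? The objective and wavelength are the same, so I expect no new chromatic offset. The stage stays still, which removes repositioning error. The stated tolerance is also the one the uncaging work needs.

Could the pattern itself conceal an error? A checkerboard can match itself after a flip or a shift of a whole repeat. But that would be a gross mapping fault, not ordinary drift. A shift of hundreds of micrometres should also show at the border of the projected area. What about the overlay? Fitting the image to the mask afterwards would erase a real offset, so it should use the existing calibration.

Yes, if all three dishes pass on that unadjusted overlay, I would report the projector as aligned to within two cell widths for this objective at 405 nm. I am confident that this is a fair test, and you can drop the paid visit.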